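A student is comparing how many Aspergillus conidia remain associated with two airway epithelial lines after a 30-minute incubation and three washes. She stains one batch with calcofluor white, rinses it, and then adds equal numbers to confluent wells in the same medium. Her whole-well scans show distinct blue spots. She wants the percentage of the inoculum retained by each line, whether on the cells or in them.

Each spot represents a conidium that was added and then stayed through the washes. If a well receives N conidia and each is retained with probability r, the expected count is C = Nr. The estimate follows directly:

Percent retained = 100 × C / N.

Calcofluor causes trouble when it is added after coculture and a weak signal is taken to mean that a conidium is inside a cell. Epithelial cells can leave external conidia poorly stainable, so thresholds from cell-free controls exaggerate entry. That question calls for confocal z-stacks with a host membrane label.

Here, the conidia took up the dye as a single batch before meeting either line. The stain only locates them, and internal and external conidia both belong in C. Ordinary counting is therefore right.

She should count the spots in each well, subtract any background count from wells without conidia, and apply the formula. She can then average replicate wells within each experiment and compare the lines across independent experiments, reporting the result as retention after washing.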